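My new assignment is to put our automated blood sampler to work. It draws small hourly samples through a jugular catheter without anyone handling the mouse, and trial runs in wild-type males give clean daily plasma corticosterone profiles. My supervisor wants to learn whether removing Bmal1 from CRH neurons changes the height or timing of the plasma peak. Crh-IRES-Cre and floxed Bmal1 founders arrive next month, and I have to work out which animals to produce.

Better sampling won't help if the protein is still there. I would normally keep Cre heterozygous, but one copy of this driver leaves BMAL1 in paraventricular CRH neurons. I would record normal rhythms and mistakenly dismiss their clock. I need Crh(Cre/Cre); Bmal1(fl/fl) mice.

That takes three generations. First I'll cross the founders for double heterozygotes. Next I'll backcross to Bmal1(fl/fl) and retain Crh(Cre/+); Bmal1(fl/fl) pups. Finally I'll intercross those, getting about one two-copy knockout in four, with the rest serving as controls. My PCR must detect wild-type Crh as well as the knock-in, or I can't count copies.

Could two knock-in alleles disturb the hormone themselves? I'll answer that with Crh(Cre/Cre); Bmal1(+/+) mice from the parental line. If they are abnormal, or the insertion disables Crh, I'll need another approach.

The dosage evidence is slim, comes from males, and is not consistent across labs, so I'll verify it before scaling up. Spare floxed mice with one or two copies will get intraventricular colchicine, followed by perfusion 24 hours later and CRH/BMAL1 co-staining. In knockouts I want normal numbers of CRH neurons, all lacking BMAL1, with staining preserved next door and in the suprachiasmatic nucleus.

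After surgical recovery, a week of habituation and a day of darkness, I'll sample for three dark days, within blood-volume limits. Lighting could otherwise impose a rhythm on clockless neurons.

For each mouse and day, amplitude will be the mean at circadian times 10–18 over the mean at 22–6, with dusk at 12. A Rayleigh test will assess peak clustering, which an averaged curve would conceal. I'll combine control groups only if they keep BMAL1 and their rhythms agree. Since CRH cells elsewhere are affected too, locating any effect in the paraventricular nucleus will take a local manipulation.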